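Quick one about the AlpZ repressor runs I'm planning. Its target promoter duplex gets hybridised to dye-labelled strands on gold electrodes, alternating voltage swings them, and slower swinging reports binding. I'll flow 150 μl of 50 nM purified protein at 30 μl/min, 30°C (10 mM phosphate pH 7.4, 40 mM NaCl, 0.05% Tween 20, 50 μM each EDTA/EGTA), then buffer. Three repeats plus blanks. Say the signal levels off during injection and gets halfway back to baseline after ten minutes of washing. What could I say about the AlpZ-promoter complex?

Your injection lasts five minutes, and the wash provides the most direct number. If the decay is a single exponential, a ten-minute half-time gives an off-rate of about 1.2 × 10⁻³ per second, or a mean lifetime of about 14 minutes. Levelling off within the injection implies an observed approach rate of roughly 0.01 per second or faster. At 50 nM, that suggests an on-rate of at least roughly 2 × 10⁵ per molar per second.

One concern is that released AlpZ could rebind neighbouring DNA, making the complex look longer-lived. This would require recapture to compete with escape into the flow. Switching layers are deliberately sparse so that the strands can move, and the electrodes are small, so I would expect a modest effect at most. An unchanged decay at a higher flow rate would confirm that.

The other concern is that 40 mM NaCl strengthens electrostatic binding to any DNA, and slower swinging reports added drag wherever the protein sits. Purely nonspecific binding would usually wash off much faster, so a repressor remaining for minutes on its known target is most plausibly bound at its operator. A scrambled duplex would establish sequence specificity, which buffer blanks cannot do. The low salt also means that the lifetime could be shorter inside the cell.

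You could say that AlpZ forms a tight, fairly stable complex with its promoter DNA under these conditions, with a half-life of about ten minutes and an apparent dissociation constant of roughly a few nanomolar or lower. That estimate assumes simple binding and depends on whether 50 nM refers to monomer or dimer. The plateau alone does not establish saturation or stoichiometry. For a firm affinity, fit a concentration series extending down to about 1 nM and wash long enough to see most of the decay.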